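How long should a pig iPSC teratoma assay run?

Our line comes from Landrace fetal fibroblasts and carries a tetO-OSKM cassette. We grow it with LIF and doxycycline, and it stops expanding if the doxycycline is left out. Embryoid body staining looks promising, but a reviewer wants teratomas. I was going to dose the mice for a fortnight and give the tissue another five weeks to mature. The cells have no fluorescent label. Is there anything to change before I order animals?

Best answer: Change the balance of those two periods. Budget roughly seven weeks with doxycycline and just one without it.

A line that stops expanding without induction can make a tumor that is equally reliant on it. Even a large mass can lose close to 90% of its volume in the first week off the drug. After a fortnight yours might barely be palpable, so five more weeks could leave too little to section, whatever the cells' potential.

Order at least six NOD-SCID mice per group, allowing for about half to stay tumor-free. Include a group that never gets doxycycline, and watch it just as long as the others. Then proceed as follows.

1. Lift the cells straight from medium containing 2 µg/mL doxycycline and inject 1.5 million per mouse subcutaneously. Matrix is not essential.
2. Start water containing 2 mg/mL doxycycline the same day. Nodules may not show for two to four weeks.
3. Leave each mouse on it until its tumor is nearly 10 mm across, provided welfare limits permit. Go by the calipers, whichever week it is.
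4. Replace the bottle with ordinary water and record the diameter daily.
5. Take the tumor a week later. Bring that forward if it reaches half its starting diameter or 5 mm, and do not hold out for regrowth.
6. Run H&E plus βIII-tubulin, smooth muscle actin and SOX17 staining. These markers can reveal the three layers before the structures are obvious. As your cells are unlabeled, require co-staining with a pig-specific marker.

In your reply to the reviewer, describe a positive as differentiation into three lineages following growth driven by the transgenes. It does not demonstrate full reprogramming or chimera competence.

Support for this schedule is thin, amounting to one LIF-grown line with an abnormal karyotype, and some lines form no tumors even on doxycycline. The best withdrawal length is unknown. To explore a longer one, track regression in a few additional mice first.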